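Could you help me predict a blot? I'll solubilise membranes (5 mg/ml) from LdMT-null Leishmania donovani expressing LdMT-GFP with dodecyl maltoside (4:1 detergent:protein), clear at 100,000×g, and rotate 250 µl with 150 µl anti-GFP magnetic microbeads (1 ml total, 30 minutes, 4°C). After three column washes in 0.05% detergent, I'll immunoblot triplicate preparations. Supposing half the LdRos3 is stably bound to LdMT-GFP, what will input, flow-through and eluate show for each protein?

The 250 µl sample contains at most 1.25 mg of protein and about 5 mg of detergent. Dilution to 1 ml gives 0.5% dodecyl maltoside, and the washes remain roughly six times above its critical micelle concentration, so a stable complex should stay soluble.

Bead capacity could limit recovery. If the roughly 150 kDa fusion makes up an estimated 0.1% of membrane protein, there is about 1 µg, or 8 pmol, against a likely capacity of several micrograms. Microbeads also bind quickly enough for 30 minutes to be reasonable. Much stronger expression would leave more of both proteins in the flow-through without preventing their co-elution.

LdRos3 could also stick to the beads or column independently. To rival the specific signal, however, tens of percent would have to survive three detergent washes, whereas trace carryover is more likely. An extract with untagged LdMT would measure that background.

The input should therefore show both LdMT-GFP, near 150 kDa, and LdRos3, at roughly 40 to 60 kDa depending on glycosylation. The flow-through should contain little LdMT-GFP but about half the LdRos3. The eluate should contain most of the LdMT-GFP and up to half the LdRos3. At 80% capture, for example, about 40% of LdRos3 would elute and 60% would pass through. These proportions require equivalent fractions on the gel, because the flow-through is diluted fourfold relative to the extract and the eluate is usually concentrated.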